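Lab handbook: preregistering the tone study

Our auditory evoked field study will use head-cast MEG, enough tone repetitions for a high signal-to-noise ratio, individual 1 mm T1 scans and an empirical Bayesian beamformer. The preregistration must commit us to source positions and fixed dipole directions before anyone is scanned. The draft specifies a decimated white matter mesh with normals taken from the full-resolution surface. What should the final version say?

1. Drop the full-resolution normals, which barely change white-surface fit in comparable visual and motor recordings. White-to-pial link vectors nearly always improve it there, perhaps by following cortical columns.
2. Starting from matched surfaces, remove pial vertices until about 30,000 remain. Reuse their indices and triangles for the white mesh, since separate decimation breaks the pairs.
3. Put sources at white vertices, which suit evoked responses best overall.
4. Orient each along pial minus white position, scaled to unit length, and recompute lead fields so the change takes effect.
5. Register link vectors, as our study shares that evoked design, head restraint and inversion.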